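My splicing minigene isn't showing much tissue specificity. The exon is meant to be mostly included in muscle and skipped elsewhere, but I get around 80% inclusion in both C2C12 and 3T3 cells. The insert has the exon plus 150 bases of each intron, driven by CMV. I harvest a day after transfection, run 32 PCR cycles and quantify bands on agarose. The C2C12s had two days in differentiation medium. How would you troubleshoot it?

My best bet is that CMV-driven overexpression and a short insert are letting the exon escape repression, since the 3T3 result is the unexpected one. First, though, check the measurement, because 32 cycles can push ratios towards a plateau and create heteroduplexes. Rerun your cDNA at 20, 24 and 28 cycles with vector-specific primers and a no-RT control. Use capillary electrophoresis if available, or divide band intensity by length, as staining favours the included product.

Assay the endogenous exon in the same samples. If it is also included in 3T3, you need another non-muscle line. If it differs properly between the lines, concentrate on the minigene.

Titrate the plasmid down fivefold and 25-fold, making up the total with empty vector. If skipping appears in 3T3, use that dose or a weaker promoter. Otherwise, extend each intron flank to about 500 bases, taking in any conserved blocks, since silencers can lie beyond 150 bases. The fallback is to include the native neighbouring exons and as much intron as practical, restoring normal splice site competition.

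Two days is also early for C2C12 differentiation, and transfection favours the remaining myoblasts. Transfect before differentiation, switch to 2% horse serum near confluence and harvest four to five days later, checking for myotubes and myosin heavy chain. Harvest 3T3 at 48 hours.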